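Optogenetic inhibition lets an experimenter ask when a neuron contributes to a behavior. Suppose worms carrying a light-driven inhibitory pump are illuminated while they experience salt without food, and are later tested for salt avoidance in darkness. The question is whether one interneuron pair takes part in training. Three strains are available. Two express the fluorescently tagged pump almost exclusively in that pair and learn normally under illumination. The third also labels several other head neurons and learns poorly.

Keep the third strain. Other neurons may compensate when the pair is inhibited alone, so relying on the cleanest strains can hide a real contribution.

The decisive experiment removes the pump from the candidate pair while leaving the other cells inhibited. First record how often each neuron is labeled. Choose a second promoter that overlaps this pattern only in the pair, and use it to express sense and antisense pump RNA from plasmids injected at equal concentrations. Double-stranded RNA can spread, so verify that fluorescence vanishes from the pair and persists elsewhere.

Now give parent and knockdown strains training or mock training, each with and without light. Test the training-by-light interaction by two-way ANOVA. Both strains must learn in darkness, and light alone must leave salt preference normal.

If the knockdown restores learning under illumination, the pair belongs to the circuit involved. Alongside the unaffected narrow strains, this suggests redundancy. It does not identify the partners, and the narrow promoters may simply inhibit less strongly, which recordings from the pair can help you check.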